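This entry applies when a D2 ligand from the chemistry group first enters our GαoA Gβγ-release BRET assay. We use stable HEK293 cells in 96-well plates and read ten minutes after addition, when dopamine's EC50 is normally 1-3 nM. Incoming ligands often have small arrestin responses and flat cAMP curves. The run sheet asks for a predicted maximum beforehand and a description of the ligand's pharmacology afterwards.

1. Enter 95-100% of dopamine as the prediction, even for very weak agonists. Spare receptors can saturate this sensor, so a moderately raised literature value may be 30 points too low or worse.

2. Run aripiprazole and compare dopamine's potency across readouts, because not every lab sees saturation. A full aripiprazole response means that plateaus cannot rank efficacy.

3. Dose to about 10 µM and fit a free maximum, since equally tall curves can differ greatly in potency.

4. Rank efficacy with Gαi1 or arrestin, which are less amplified. Match read times and control GRK2, since both can distort comparisons.

5. Fit each pathway to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n], sharing system maximum Em and slope n. This relates concentration A to efficacy τ and functional dissociation constant KA.

6. Subtract dopamine's log(τ/KA) to cancel system amplification. Record bias only when these differences vary significantly between pathways, and check it with a second G protein. Flat curves leave bias unquantified.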